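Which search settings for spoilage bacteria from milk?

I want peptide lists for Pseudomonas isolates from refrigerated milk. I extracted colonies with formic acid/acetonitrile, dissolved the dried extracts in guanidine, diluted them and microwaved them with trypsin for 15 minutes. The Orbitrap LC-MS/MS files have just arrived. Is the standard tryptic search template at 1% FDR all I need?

Best answer: Start with five missed cleavages. Such brief digestion can leave mostly long, partly cleaved peptides, which the template never scores and so cannot reveal. Plot M = z × (m/z − 1.0073) for every fragmented precursor, identified or not. Allow about 6,000 Da, with length and charge limits to match. Search at limits of two through five at 1% FDR, going higher if counts keep climbing, and keep the smallest near the plateau. Expect roughly two to three times the peptides found at two. Evidence for that estimate is narrow, so let your sweep decide.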